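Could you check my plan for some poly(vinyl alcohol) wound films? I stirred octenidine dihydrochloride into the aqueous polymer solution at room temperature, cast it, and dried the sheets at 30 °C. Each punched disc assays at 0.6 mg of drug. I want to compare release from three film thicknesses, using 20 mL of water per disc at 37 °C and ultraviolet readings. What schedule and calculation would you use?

Water is a reasonable choice here. It becomes misleading when octenidine has been through melt processing near 220 °C, which can leave it poorly soluble and call for a surfactant medium sized for the heated drug. Your films dried at 30 °C, so the purchased salt's solubility applies and you can proceed as planned.

1. Make the routine sink check, that volume is at least 3 × drug load / solubility. Your setup needs only 0.09 mg/mL, which the salt comfortably exceeds in water.
2. Shake replicate discs at 100 rpm. Take 1 mL at 15 and 30 minutes and at 1, 2, 4, 8 and 24 hours, continuing if release is still rising. Replace each sample with warm water.
3. Read at 280 nm against aqueous standards, using drug-free films as blanks.
4. Calculate the fraction released as (20 × current concentration + sum of earlier concentrations)/0.6, with concentrations in mg/mL.
5. Assay the spent discs to confirm the totals.

You can then compare thicknesses by the time each takes to release half its load.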